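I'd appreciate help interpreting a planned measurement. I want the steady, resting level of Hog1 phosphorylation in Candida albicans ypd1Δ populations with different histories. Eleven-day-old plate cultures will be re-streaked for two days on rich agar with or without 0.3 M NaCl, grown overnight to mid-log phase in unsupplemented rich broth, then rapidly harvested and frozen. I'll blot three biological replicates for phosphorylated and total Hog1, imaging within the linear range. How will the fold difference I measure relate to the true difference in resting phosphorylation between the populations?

I picture a cell landing on 0.3 M NaCl. It loses water, phosphorylates Hog1 within minutes, accumulates glycerol and regains its volume, generally within an hour. After two days it is long adapted. Moving into plain broth then removes the osmotic stimulus altogether.

Could the ordinary salt response still be visible the next morning? It would have to survive many hours of phosphatase activity and, at a rough estimate, five to ten doublings. Deleting YPD1 removes an upstream brake on the pathway, but the Hog1 phosphatases remain, and growth alone would dilute the original protein about thirtyfold to a thousandfold. Salt carried over with a colony is negligible. Nearly every cell I harvest has never met the salt plate, so any remaining difference must be actively maintained, whether through an inherited state or selection of variants.

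I then follow the cell through harvest. A long spin, a wash or a wait in a pellet could activate Hog1 within minutes, adding signal to both populations and probably compressing their ratio. Here, though, both are in mid-log phase in the same medium and are rapidly frozen, leaving little opportunity for that. Ordinary denaturing or phosphatase-inhibited lysis should preserve their state. On the blot, dividing by total Hog1 accounts for loading and abundance, while antibody efficiencies cancel between samples imaged together in the linear range.

I would expect the measured fold difference in background-subtracted phosphorylated to total Hog1 to match the true resting difference, within normal blot error, with no correction needed for lingering salt stress. It describes the relative population averages after overnight growth, rather than the absolute fraction of Hog1 phosphorylated or the levels the cells had on the plates.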